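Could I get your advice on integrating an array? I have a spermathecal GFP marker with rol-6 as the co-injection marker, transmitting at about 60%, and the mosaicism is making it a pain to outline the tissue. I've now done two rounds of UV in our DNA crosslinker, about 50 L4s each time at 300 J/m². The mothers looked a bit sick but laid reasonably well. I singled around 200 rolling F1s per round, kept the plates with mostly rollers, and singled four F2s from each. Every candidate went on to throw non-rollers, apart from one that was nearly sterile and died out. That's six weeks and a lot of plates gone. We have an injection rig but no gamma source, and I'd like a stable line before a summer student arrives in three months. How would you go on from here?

I'd switch to CRISPR, since you have an injection rig. If you have the plasmid and the promoter is reasonably strong, insert a single copy at a standard safe site, such as ttTi5605 on chromosome II, using a self-excising hygromycin cassette. Inject 40 to 60 young adults with about 50 ng/µL Cas9/guide plasmid, 10 to 50 ng/µL repair template and red co-injection markers. Keep them at 25°C, add hygromycin to about 250 µg/mL after two or three days, and pick surviving rollers without red markers about a week after injection. Homozygose, heat shock to remove the cassette, and check both junctions by PCR. Allow five or six weeks including cloning.

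A single copy will be dimmer than your array. If the signal is already modest, use Cas9 to integrate the existing array instead, injecting rollers with one guide against a safe genomic site and another against the plasmid backbone. This usually keeps more brightness and needs no cloning.

Your UV screen may have lost integrants at the F1 plate selection. A heterozygous integrant gives about 75% rollers, which is hard to distinguish from 60% by eye. As a fallback, start from a line transmitting at 20 to 30%, irradiate about 100 L4s at the same dose, and let the plates starve. Chunk them two or three times, then single 150 to 200 rollers and look for 100% transmission. Score GFP too, because animals carrying rol-6 don't always roll, and outcross any integrant at least four times.

Before injecting, check the CGC for an integrated spermathecal marker, such as an fkh-6 or sth-1 reporter. A suitable strain could save you the whole job.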